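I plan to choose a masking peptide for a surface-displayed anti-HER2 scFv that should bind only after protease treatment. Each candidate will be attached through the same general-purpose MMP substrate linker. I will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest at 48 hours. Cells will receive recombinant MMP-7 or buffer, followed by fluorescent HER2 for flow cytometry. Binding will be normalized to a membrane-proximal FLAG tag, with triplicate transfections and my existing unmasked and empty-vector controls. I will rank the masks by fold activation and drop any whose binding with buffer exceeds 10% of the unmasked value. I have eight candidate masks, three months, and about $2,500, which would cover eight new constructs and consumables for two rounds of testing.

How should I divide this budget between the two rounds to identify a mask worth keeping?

All eight candidates share one linker, so anything that cuts it before I add MMP-7 could spoil all eight readings together. A general-purpose MMP substrate is meant to be easy to cleave, and HEK-293T cells have surface metalloproteases of their own, including ADAM10 and ADAM17. My constructs will sit beside those enzymes for many hours, the last 24 with little or no serum to supply inhibitors. The buffer sample may therefore already be partly unmasked, although results differ between labs on whether HEK-293T cells cleave such linkers appreciably.

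Would my controls reveal that? FLAG takes care of expression differences, triplicates cover transfection noise, and empty vector shows nonspecific HER2 sticking, so none of those worries me much. But FLAG stays on the cell when the mask comes off, and the unmasked control only sets the ceiling. A weak mask and an excellent mask that has been cut away would both give high buffer binding and low fold activation. Losing the mask from just over a tenth of the molecules could be enough to fail my cutoff.

I can't tell how much cleavage to expect from this particular linker, but I think the risk is substantial. If I order all eight now, I could reject them all and have nothing left for rebuilding. More replicates in round two would only repeat the ambiguity. Three months should allow two successive orders, so money is the tighter limit.

The cleanest distinction comes from putting the same mask on a noncleavable linker of equal length. If that version blocks binding while the cleavable one leaks, the linker is probably responsible. If both leak equally, the mask is probably weak. If both block and MMP-7 restores binding only to the cleavable version, my design works. Testing two masks makes it less likely that one poor choice leaves me uninformed.

I'll spend about half, $1,250, on round one, making my two most promising masks with both linkers, and hold the rest for four constructs in round two. If the linker holds, those will be new masks. If it leaks, they will pair the better mask with more selective MMP-7 substrates. That means screening six masks at most, which I accept for a better chance of recognizing one worth keeping.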